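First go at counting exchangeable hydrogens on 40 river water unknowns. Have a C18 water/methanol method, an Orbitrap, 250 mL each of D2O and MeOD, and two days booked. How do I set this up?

Run the same extracts with your existing method in ordinary and then deuterated eluents, and count exchanges from the mass shifts. Keep the column, gradient and additive the same. Ordinary 0.1% formic acid adds negligible hydrogen, but ammonium buffers add more, so use deuterated versions if available. CH3OD is sufficient as the methanol.

On day one, acquire reference full scans and MS/MS for the extracts, a blank and a few standards, such as caffeine, carbamazepine and sulfamethoxazole (zero, two and three exchangeable hydrogens). Use a resolution of 120,000 or more if available, to help separate deuterium from carbon-13 peaks. Dry aliquots and redissolve them in deuterated starting eluent, or simply inject 2 to 5 µL if volatility is a concern.

On day two, prime from small, dry, capped bottles and equilibrate with 15 to 20 column volumes. At 0.3 mL/min, a 30 min run uses 9 mL, so you have enough for roughly 30 injections after priming. With a 4.6 mm column at 1 mL/min, move to a 2.1 mm one for both days. Run the standards first, and flush longer if they show much incomplete exchange, checking that the needle wash isn't introducing ordinary solvent.

Next, run the extracts in full scan and search each unknown's original m/z plus multiples of 1.00628, within 5 ppm. Search a couple of minutes either side for peaks in the gradient. For any in the final methanol hold, search from about 2 min before the gradient ends to beyond their usual time, because surfactants with a polar head and long apolar tail can elute up to about 10 min earlier in deuterated eluents. The shift may differ on your column, so if you have such late unknowns, include a standard such as dodecylbenzenesulfonate on both days.

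For singly charged ions, take the number of steps to the fully exchanged peak, then subtract one for [M+D]+, add one for [M-D]-, or leave it unchanged for sodium adducts. Treat broad clusters as uncertain, since some carbon-bound hydrogens exchange partially.

Finally, reinject for targeted MS/MS using the observed masses and times, with isotope exclusion off. If solvent runs short, adding D2O after the column uses less, though incomplete exchange makes counting harder. Check all 40 before switching back, while repeats are still easy.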